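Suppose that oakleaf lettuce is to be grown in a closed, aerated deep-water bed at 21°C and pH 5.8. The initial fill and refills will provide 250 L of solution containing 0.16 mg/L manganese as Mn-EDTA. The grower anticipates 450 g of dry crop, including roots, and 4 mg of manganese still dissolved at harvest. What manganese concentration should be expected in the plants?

The available figures describe a loss, whereas the question concerns one particular fate. Equating the two gives too high an answer wherever a second process shares in the loss. Materials scientists face this when they burn a polymer coating off carbon nanotubes and take the drop in weight as the coating. The estimate can come out high, probably because some tube carbon burns with it.

Here the supply is 40 mg and the drop is 36 mg, which suggests 80 mg/kg. But any manganese that leaves solution without entering lettuce is included, like the burnt tube carbon. Its share can be negligible or greater than half, so the plants might contain 80 mg/kg or less than 40. Large gaps occur under these very conditions, even when other nutrient budgets close. Their cause has not been established.

The defensible prediction is therefore "at most about 80 mg/kg". Halving it would be unjustified, because some systems have no gap. Nor can the figure be rescued by supposing that roots store the remainder, since they can be low in manganese when much is missing.

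To obtain the real value, harvest mature leaves, young leaves and roots separately, and dry, weigh and analyze them. Multiply each mass in kilograms by its concentration in mg/kg, add the results to obtain uptake, and divide by the total dry mass.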